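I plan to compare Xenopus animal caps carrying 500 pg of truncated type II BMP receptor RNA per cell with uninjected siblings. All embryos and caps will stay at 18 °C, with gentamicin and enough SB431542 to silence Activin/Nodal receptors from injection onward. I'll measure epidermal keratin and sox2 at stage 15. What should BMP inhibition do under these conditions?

You are reading a pathway's role from one inhibitor, which misleads when that inhibitor also removes something else feeding the readout. In amyloid work, a blocker of cluster formation on fibrils can also neutralize clusters made elsewhere, exaggerating the fibril route.

The corresponding risk in caps is that your receptor can suppress Activin/Nodal–Smad2 signaling at doses that only partly block BMP, favoring retina. Reports are mixed, so people attributing effects to BMP should ordinarily check both phospho-Smads and stay below any dose that lowers phospho-Smad2.

However, that error needs Activin/Nodal activity to remove, and your medium has silenced it in both groups. Run the comparison as planned. Expect keratin to fall and sox2 to rise, and report the difference as the effect of BMP inhibition in Activin/Nodal-blocked caps.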